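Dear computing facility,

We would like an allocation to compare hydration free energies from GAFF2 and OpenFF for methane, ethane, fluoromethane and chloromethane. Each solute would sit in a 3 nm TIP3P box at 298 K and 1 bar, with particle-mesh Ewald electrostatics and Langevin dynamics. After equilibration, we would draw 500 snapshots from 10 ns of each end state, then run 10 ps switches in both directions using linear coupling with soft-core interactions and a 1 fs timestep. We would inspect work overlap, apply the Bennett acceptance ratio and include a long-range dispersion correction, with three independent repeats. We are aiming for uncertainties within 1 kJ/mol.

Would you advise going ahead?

The work recorded in each switch contains both the free energy change and dissipation from driving the solvent too quickly. The main question is therefore whether 10 ps leaves enough overlap between the forward and reverse distributions. Your solutes are small and neutral, with no slow conformational changes, and water rearranges around cavities of this size within a few picoseconds. I would expect modest dissipation, which the bidirectional Bennett estimate accounts for. With 500 switches each way, a rough expectation is an uncertainty of a few tenths of a kJ/mol.

Correlated starting structures could make that precision look better than it is, but your snapshots are 20 ps apart, longer than the relevant solvent relaxation. Langevin dynamics also keeps the decoupled solute properly thermalized. Linear coupling could produce extreme work values when a solute appears on top of a water molecule, but soft-core interactions address this, and the partial charges here are modest. Any remaining difficulty should show in your overlap inspection.

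It is also worth asking whether two equivalent force fields could appear different under this protocol. Truncated dispersion could introduce a parameter-dependent offset, but you include the correction. Periodic electrostatic artefacts should be negligible for neutral molecules in a 3 nm box, and both models use the same water. Fixed atomic charges describe halogens imperfectly, but that is a property of the models being compared. Some pairs may agree within uncertainty, which would be a valid result for such simple molecules.

I would advise going ahead as planned. None of these risks looks large enough to justify changing the protocol, and I am fairly confident that you will reach a statistical uncertainty within 1 kJ/mol.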